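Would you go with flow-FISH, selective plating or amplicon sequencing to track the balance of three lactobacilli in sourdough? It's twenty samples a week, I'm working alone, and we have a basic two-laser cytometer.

I'd go with plating, provided your three can be told apart on agar. Twenty samples a week is manageable alone, costs little and gives viable counts, whereas flow-FISH takes considerable development and sequencing gives only proportions.

Try the pure strains first on MRS supplemented with 1% maltose, fresh yeast extract and 0.05% cysteine, with about 20 mg/l bromophenol blue to bring out colony differences. If one is F. sanfranciscensis, use a pH near 5.6 and confirm that it grows well. One differential medium is preferable to three selective ones, because selection often reduces recovery of the target too.

Homogenize 10 g of dough in 90 ml of peptone saline and spread 100 µl of the 10⁻⁵ to 10⁻⁷ dilutions. Incubate anaerobically at 30°C for three to four days. That makes 60 plates a week, or 120 in duplicate. Initially, confirm about ten colonies of each type by PCR or MALDI-TOF and test a known mixture. Always sample at the same time after feeding, since the balance moves through the cycle.

If the colonies look alike, or one species falls below a few percent, I'd switch to species-specific qPCR. You can freeze samples and run them together, and it detects minorities that shared plates miss. Use single-copy targets and bead beating, and remember that it also counts DNA from dead cells.

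Amplicon sequencing is better if the starter may contain unknown organisms and you can wait for batched results. However, rRNA copy number skews the proportions, and short 16S reads may not separate close relatives.

Flow-FISH earns its place only if you need same-day results for many months. Starch and flour debris interfere, lactobacilli need individually tuned lysozyme treatment, and three colours plus a DNA stain is tight on a basic cytometer.

Whichever you choose, freeze a gram or two of every sample so you can change methods without losing the series.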